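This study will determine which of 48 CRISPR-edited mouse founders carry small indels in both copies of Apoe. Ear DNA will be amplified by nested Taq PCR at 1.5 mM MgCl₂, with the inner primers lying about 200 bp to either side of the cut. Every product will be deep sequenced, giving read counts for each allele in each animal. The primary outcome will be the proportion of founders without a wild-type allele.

Amplification will proceed at standard magnesium and the usual annealing temperature. Lower magnesium or hotter annealing needs testing when a primer over the cut must reject small indels, which can otherwise amplify and mimic wild type. Here the primers lie well away from the cut and the reads identify the alleles, so amplifying mutant and wild type together is the aim. Reads will be aligned to the reference, with an unedited mouse defining background error. Founders with indel alleles and no wild-type reads above background will be counted as biallelic.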